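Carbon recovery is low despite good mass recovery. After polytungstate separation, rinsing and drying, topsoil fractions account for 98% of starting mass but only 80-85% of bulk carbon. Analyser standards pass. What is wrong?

The likeliest explanation is that carbon dissolved into the polytungstate and rinse water and was poured away. Polytungstate leaves the heavy fraction saturated with sodium, so rinsing out the salt probably disperses it and releases organic matter. Losing 15-20% of the carbon from a soil with 3% C removes only about 1% of its mass, so your two recoveries are compatible.

I would consider these causes, in order:

1. Soluble carbon is leaving in the liquids. Dry the heavy fraction unwashed, mill it with its salt, and multiply its carbon concentration by its salt-inclusive mass. First check the reagent for C and N and clear the salt with your analyst. Keep the used polytungstate and any rinses, filter at 0.45 µm, and measure dissolved organic carbon against a reagent blank, diluting heavily for the salt. Shorten contact times and report this as a separate pool.
2. Fine, carbon-rich particles are escaping during decanting or sticking to filters. Spin cloudy rinses harder, or flocculate them with calcium chloride after the tungstate is washed out, and recover the solids.
3. Residual polytungstate is disguising lost soil. It adds mass and dilutes carbon percentages, though it cannot itself lower the total carbon recovered. Check on a separate portion rinsed to below about 50 µS/cm.
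4. Subsamples are unrepresentative. Mill bulk soil and fractions finely, and check that the light fraction's carbon falls within the calibration range.

The quickest test is to rerun two soils with a blank, comparing washed and unwashed heavy fractions and keeping every liquid and filter. If your soils contain carbonate, also compare organic carbon throughout, since acidic polytungstate can dissolve it. If you cannot analyse the liquids, report any remaining gap as unrecovered carbon without scaling the fractions to 100%.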